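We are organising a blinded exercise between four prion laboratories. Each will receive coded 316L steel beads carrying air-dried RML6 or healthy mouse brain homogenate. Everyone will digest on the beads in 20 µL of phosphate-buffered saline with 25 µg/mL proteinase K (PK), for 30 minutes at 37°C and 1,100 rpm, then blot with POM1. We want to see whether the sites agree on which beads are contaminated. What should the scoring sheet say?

Write that a positive needs surviving prion protein signal, and that no change in size is required. Under your conditions, infected beads retain weaker bands level with the undigested ones, while uninfected beads lose theirs. Readers looking for the textbook 6–8 kDa shift would mark true positives as incomplete digests. All four sites could agree and still be wrong.

Send labelled uninfected beads, dried and washed exactly like the coded ones, and have every site run them in each batch. Include labelled infected beads and both liquid homogenates too. Everything should be blotted with and without PK.

Put two questions at the top of the sheet. Did the uninfected beads give a strong signal that PK removed? Did the liquid infected homogenate shift? Remaining normal protein or a missing shift in that liquid means adjusting the digestion and repeating.

This way of scoring tells infected beads from uninfected ones, though a formal comparison with the conventional criterion is still lacking. When both answers are yes, have readers mark every coded sample with persisting bands as positive.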